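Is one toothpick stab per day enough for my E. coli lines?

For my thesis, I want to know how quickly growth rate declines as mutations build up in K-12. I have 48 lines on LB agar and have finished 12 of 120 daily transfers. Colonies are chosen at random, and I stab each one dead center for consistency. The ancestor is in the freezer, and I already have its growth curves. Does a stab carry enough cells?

Best answer: It carries plenty, but they all come from one habitat. Cells in the center are starving, which probably rewards endurance over speed. Sampling there daily yields slower-growing, more stress-tolerant lines, so you would overestimate the decline. Moving to the edge favors fast growers and would underestimate it. Randomizing which colony you use fixes neither problem.

Instead, dot each plate before streaking. At the same colony age each day, scoop up all of the isolated colony nearest the dot, including its margin. Vortex it in 1 mL of sterile phosphate-buffered saline until smooth, then streak straight away at a dilution you have found to give separate colonies. Now every living cell has the same chance of continuing the line.

Occasionally plate dilutions to obtain viable cells per colony, N, and express the decline per generation, counting about log₂N generations per transfer.

Only 12 days in, I would restart from the freezer. If you keep these lines, disclose the center picking and test their heat and ethanol survival against the ancestor's.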